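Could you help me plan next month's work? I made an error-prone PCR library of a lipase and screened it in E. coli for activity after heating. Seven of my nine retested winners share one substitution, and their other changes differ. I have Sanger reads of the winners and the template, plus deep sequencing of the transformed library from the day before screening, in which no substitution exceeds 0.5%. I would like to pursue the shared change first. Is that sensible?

Yes, start with that change. Recurrence misleads when a minor template variant or early PCR error takes over a library before screening, so that otherwise different winners inherit it regardless of benefit. A template read cannot exclude this, which is why one normally sequences a few unselected clones. Your deep sequencing already supplies the answer: the substitution started at no more than 0.5%, so it really was enriched. Skip the extra clones. Build the single mutant in a clonally purified, verified parent, and compare their heat tolerance using fresh cells.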